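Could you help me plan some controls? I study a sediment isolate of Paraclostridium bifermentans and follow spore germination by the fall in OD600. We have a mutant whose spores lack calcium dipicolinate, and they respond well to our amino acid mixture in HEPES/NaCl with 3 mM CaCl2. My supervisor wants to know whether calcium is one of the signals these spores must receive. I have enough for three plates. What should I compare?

Most people would first strip out calcium with plenty of EGTA. That can mislead, because C. difficile appears to need low-micromolar calcium, probably as a cofactor, far below its co-germinant range. If your isolate is similar, stripping would make an optional signal look essential. That is uncertain for your species, so check it directly.

On plate one, give the mutant your amino acids in ordinary, untreated buffer, with and without 3 mM CaCl2. Include germinant-free wells to measure settling. Germination with no added calcium means the signal is dispensable. Confirm small drops by phase contrast.

On plate two, omit CaCl2 and titrate EGTA from 0 to 50 µM, closely spaced between 2 and 10 µM. Find the lowest dose that largely blocks germination.

On plate three, compare no addition, that dose, equimolar CaCl2, and both. Inhibition with at least partial rescue supports a separate trace requirement, provided that calcium alone does not stimulate. EGTA binds other metals too, so keep the cofactor interpretation tentative.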